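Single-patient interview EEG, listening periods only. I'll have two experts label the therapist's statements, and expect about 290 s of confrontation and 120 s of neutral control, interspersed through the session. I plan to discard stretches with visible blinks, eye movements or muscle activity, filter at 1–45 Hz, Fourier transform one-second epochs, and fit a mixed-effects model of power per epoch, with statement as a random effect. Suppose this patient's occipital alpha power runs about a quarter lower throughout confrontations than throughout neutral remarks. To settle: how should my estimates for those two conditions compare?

What does my readout respond to? Each epoch's alpha power reflects the squared amplitude of roughly 8–13 Hz voltage during that second. The filter passes that band, and one-second epochs resolve it adequately. Because I model power per epoch without summing over time, having 290 s against 120 s makes the neutral estimate less precise but doesn't shift either mean.

I do wonder whether confrontation provokes more blinking and fidgeting, so that I discard more of it. Losing a larger share would not itself cause bias, because the retained seconds would also have to be unrepresentative. Suppose I lost 40% of confrontation and 20% of neutral time, leaving about 175 and 95 epochs. To erase the difference, the surviving confrontation epochs would need a third more alpha than their condition's average, with no matching selection among neutral ones. That is implausible when the reduction runs throughout confrontations, clean seconds included.

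Could something else supply or hide the signal? Residual eye activity is mostly frontal and below alpha, while muscle activity is strongest above it. Neck tension could add a little occipital power, but filling in a quarter of the alpha would probably take visible contamination, which I am removing. If there were no true difference, I would expect a ratio near one, since interspersing the statements spreads drowsiness and electrode drift across both conditions.

So I expect my confrontation estimate to be about 0.75 times the neutral estimate, with condition as the fixed effect. That corresponds to about −0.29 in natural log power, or −1.25 dB. The interval's width will depend largely on the number of statements and the variation between them, but the plan should recover roughly the quarter reduction in this patient.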